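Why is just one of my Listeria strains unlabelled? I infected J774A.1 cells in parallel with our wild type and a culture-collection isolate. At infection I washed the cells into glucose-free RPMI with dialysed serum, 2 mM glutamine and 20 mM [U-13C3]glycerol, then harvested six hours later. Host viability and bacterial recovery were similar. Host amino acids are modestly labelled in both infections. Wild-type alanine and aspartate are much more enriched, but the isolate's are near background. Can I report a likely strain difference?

Yes, report it as a likely strain difference in glycerol use under these conditions, provided it holds across independent infections.

The time to distrust a blank is when glucose was present during labelling. In these macrophages, a few millimolar can stop glycerol carbon from appearing in either host or bacterial protein, so even a capable strain looks inactive. You washed your cells into glucose-free medium, which removes that concern. Your labelled host fractions and wild type also show that the tracer arrived. There is no reason to change the medium.

Go ahead with the normal comparison. Correct for natural abundance, then calculate percentage excess as 100 × Σ(i × fᵢ)/n, with fᵢ being the fraction carrying i labelled carbons out of n. Show each strain beside its own host fraction. Give particular attention to triply labelled aspartate, since Listeria makes aspartate itself but can import alanine.

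Keep the claim to incorporation of supplied glycerol. These measurements alone will not tell you whether the isolate differs in transport, catabolism or regulation.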